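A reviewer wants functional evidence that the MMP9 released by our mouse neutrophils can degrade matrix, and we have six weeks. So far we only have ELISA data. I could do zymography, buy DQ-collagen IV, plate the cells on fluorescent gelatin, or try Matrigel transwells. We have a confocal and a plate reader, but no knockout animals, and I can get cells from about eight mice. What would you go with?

I'd use DQ-gelatin on neutrophil supernatants, backed by gelatin zymography. The first shows cleavage of denatured collagen and the second identifies MMP9, though zymography alone may not satisfy the reviewer because it also reveals inactive proenzyme. I wouldn't rely on DQ-collagen IV, which is human collagen and may give no signal even with active mouse MMP9. That isn't certain, especially at higher enzyme concentrations, so if the reviewer insists on collagen IV, pilot it with activated recombinant mouse MMP9 before spending mice.

Stimulate bone marrow neutrophils at about 5 million/mL in serum-free, phenol red-free medium for 30 to 60 minutes, using your ELISA stimulus, and freeze aliquots. Use two mice for piloting and six for replicates. Incubate supernatant with 25 to 50 µg/mL DQ-gelatin in calcium-containing buffer at 37°C, reading at 485/530 nm for several hours, or sealed overnight. Test with and without activation (1 mM APMA, about two hours), since much of the MMP9 will be latent, and report both.

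Without knockouts, specificity matters most. Immunodeplete MMP9 alongside an isotype control, confirming removal on the zymogram. Also include 10 µM GM6001 to block MMPs and AEBSF to block elastase and related proteases. Order the antibody now, along with the DQ-gelatin.

If the reviewer specifically wants degradation by live cells, add confocal imaging on fluorescent gelatin with and without GM6001. I'd skip Matrigel, since neutrophils can cross it without MMP9.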